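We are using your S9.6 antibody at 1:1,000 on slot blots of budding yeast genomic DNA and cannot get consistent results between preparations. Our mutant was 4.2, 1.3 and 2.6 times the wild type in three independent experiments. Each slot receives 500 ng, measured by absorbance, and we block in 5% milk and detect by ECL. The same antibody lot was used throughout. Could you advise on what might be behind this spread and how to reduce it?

The most likely cause is variable RNA carryover between preparations. Absorbance counts RNA as DNA, so your slots may contain quite different amounts of DNA. S9.6 also binds double-stranded RNA, which many laboratory yeast strains carry in abundance from the L-A virus. We suggest treating each preparation with RNase III and RNase T1, repurifying, and measuring with a dsDNA-specific fluorescent dye. Please avoid RNase A in low salt, as it also degrades hybrids.

The second possibility is detection outside the linear range, since saturated slots compress the ratio and a wild type near background makes it unstable. Load 500, 250, 125 and 62 ng, use a digital imager, and quantify only where signal follows loading. Normalise to a duplicate membrane probed with an anti-dsDNA antibody.

Third, hybrid levels vary with growth and handling. Harvest both strains at the same density, around OD600 0.5 to 0.8, and extract them side by side, with matched spheroplasting and no vortexing or high temperatures after lysis.

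The quickest way to distinguish these is to remeasure your three existing pairs of preparations by fluorescence and run them together on one membrane. Include each sample untreated, treated with RNases III and T1, and treated with those plus RNase H (about 5 U per µg for two hours at 37°C in its own buffer). If the untreated ratios now agree, loading or detection was responsible. If they agree only after RNases III and T1, it was RNA signal. If the RNase H-sensitive signal still varies, look to the cultures and extraction.

Your dilution and blocking conditions are reasonable and can stay as they are. An rnh1 rnh201 double deletion makes a useful positive control, and aliquots of one large preparation will let you compare blots. Should the spread persist, use five or six independent cultures analysed as log ratios, or DRIP-qPCR at the rDNA, which is better suited to a modest, local increase.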